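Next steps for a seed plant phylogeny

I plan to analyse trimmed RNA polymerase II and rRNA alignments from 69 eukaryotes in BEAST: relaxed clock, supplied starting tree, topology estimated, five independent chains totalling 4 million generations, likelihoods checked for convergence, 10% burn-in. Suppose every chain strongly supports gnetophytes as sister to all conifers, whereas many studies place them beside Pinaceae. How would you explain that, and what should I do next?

Your chains average only 800,000 generations each and share a starting tree, so it is worth asking whether they could simply inherit its placement of gnetophytes. However, moving gnetophytes from beside all conifers to beside Pinaceae takes just one local branch swap. With 69 taxa and ordinary operator weights, each chain should attempt rearrangements there very roughly hundreds of times, and a clearly better arrangement would usually be accepted. The runs may be too short for reliable rates, dates and support values, but trapping at this node is an unlikely explanation.

What the molecules experienced matters more. Ribosomal RNA must keep folding, so a substitution in a stem favours a compensating change in its partner, and a model treating these as independent overcounts the evidence. Polymerase II is also strongly constrained, and trimming across eukaryotes tends to retain its least variable regions. Few retained sites would have changed during the short interval separating the conifer lineages, while the long gnetophyte branch had ample opportunity to overwrite them. These few loci may also have histories that differ from the species tree. A modest number of sites could therefore decide this node with high posterior support.

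The likeliest explanation is that your alignments really favour gnetophytes as sister to conifers under your model. This is the gnetifer arrangement, a familiar result from nuclear rRNA. Report it as support from these markers, without treating it as overturning the Pinaceae placement. Next, analyse polymerase and rRNA separately, compare the two constrained topologies using site likelihoods and an AU test, and realign seed plants alone with good sampling of Pinaceae and other conifers. Try stem-aware and site-heterogeneous models. Extend the chains, checking effective sample sizes and clade frequencies, and start one from the Pinaceae arrangement as a cheap confirmation. I would expect it to return to your result.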